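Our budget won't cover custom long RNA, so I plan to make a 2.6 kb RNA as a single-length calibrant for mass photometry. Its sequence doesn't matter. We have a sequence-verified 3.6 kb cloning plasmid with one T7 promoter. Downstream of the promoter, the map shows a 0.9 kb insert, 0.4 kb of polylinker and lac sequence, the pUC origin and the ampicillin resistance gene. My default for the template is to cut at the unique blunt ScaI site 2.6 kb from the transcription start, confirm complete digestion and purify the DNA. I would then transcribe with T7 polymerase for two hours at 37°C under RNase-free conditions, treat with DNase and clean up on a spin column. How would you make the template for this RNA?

Run-off transcription gives a single length when the polymerase starts at one place and meets nothing that stops it before the end. Your single promoter, complete digest and blunt ScaI cut take care of the start and the end, and 2.6 kb is well within T7 polymerase's reach. Usually, though, the cut sits just after the insert, so the backbone is never transcribed. Here, about 1.7 kb of your RNA would come from vector, including the whole pUC origin.

That origin encodes RNA I, the small regulator of plasmid replication, which ends in an intrinsic terminator consisting of a hairpin and a run of uridines. In the usual pUC layout, traveling from lac through the origin toward the ampicillin gene reads that terminator in its working direction. T7 polymerase can stop at such structures, so I would expect full-length RNA mixed with a shorter product of roughly 1.8 to 1.9 kb. I can't predict the proportion, but neither DNase nor a spin column would remove it.

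Would that matter for mass photometry? The two species would be around 0.6 and 0.85 MDa and might well resolve, but you would have a mixture with peaks to assign when you wanted one known mass. Gel purification could recover the longer one, at a cost in yield and handling for every batch. Cutting before the origin would avoid the problem but give you only about 1.3 kb.

Since the sequence doesn't matter, it is easier to choose different DNA, for the price of two primers. A continuous stretch of coding sequence is a good candidate, and occasional PCR substitutions would barely alter the mass.

I would therefore make the template by high-fidelity PCR of a 2.6 kb stretch from any sequenced long cDNA clone you have or can borrow. Put the T7 promoter, with a few extra bases upstream and a GGG start, on the forward primer. Choose a stretch free of internal T7 promoters, hairpins followed by T runs and the T7 pause motif ATCTGTT. Then purify the amplicon, transcribe as you planned, and confirm a single RNA band on a denaturing gel before calibrating with it.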